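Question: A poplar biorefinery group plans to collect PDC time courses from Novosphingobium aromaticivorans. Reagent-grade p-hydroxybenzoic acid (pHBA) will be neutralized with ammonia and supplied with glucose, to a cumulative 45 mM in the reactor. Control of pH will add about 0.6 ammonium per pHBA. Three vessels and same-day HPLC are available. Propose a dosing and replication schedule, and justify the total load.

Model answer: An acid is being fed as its salt, so cations accumulate with each dose. If other acids share the neutralization, the cation load can become inhibitory long before the intended substrate total is reached. This probably explains why oil extracted from poplar liquor at pH 2 can need about four ammonium ions per pHBA and converts poorly. Such liquor is better extracted at pH 5.5 and back-extracted into water.

Here, however, the pHBA is reagent grade, so there are no accompanying acids and the ratio is 1. Feed and pH control supply about 45 × 1.6, or 72 mM ammonium, below the roughly 100 mM at which conversion suffers.

The full load can go ahead. Run three independently inoculated vessels, giving each three 15 mM doses. Add each dose once HPLC shows the previous one is consumed, keeping pHBA below 20 mM, and sample for PDC throughout.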